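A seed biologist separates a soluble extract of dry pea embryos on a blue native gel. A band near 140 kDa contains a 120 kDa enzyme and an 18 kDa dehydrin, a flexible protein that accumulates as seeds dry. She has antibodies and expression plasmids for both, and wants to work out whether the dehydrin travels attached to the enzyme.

Begin with what moves a band. Migration depends on size, shape and charge, so apparent mass equals true mass multiplied by some factor, f. Compact proteins often have f near one. A disordered partner can raise it substantially, as can detergent and lipid around membrane proteins, and no universal value exists.

Next, a band contains everything that stops there. Free enzyme and a dehydrin oligomer could coincide while their real complex runs higher. Thus 120 + 18 ≈ 140 cannot establish binding.

Since positions cannot be calculated, they must be measured:

1. Run dilutions of each purified protein alone. A native ladder that becomes one SDS band suggests self-oligomers.
2. Reconstitute the complex, verify its composition, and run it cold beside the extract.
3. Probe entire lanes for both proteins. If the complex standard runs elsewhere, discount it at 140 kDa.
4. Require agreement from knockout, rescue and co-immunoprecipitation experiments before drawing contact.

Findings differ between laboratories, so test whether either effect occurs with your own proteins and gels.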